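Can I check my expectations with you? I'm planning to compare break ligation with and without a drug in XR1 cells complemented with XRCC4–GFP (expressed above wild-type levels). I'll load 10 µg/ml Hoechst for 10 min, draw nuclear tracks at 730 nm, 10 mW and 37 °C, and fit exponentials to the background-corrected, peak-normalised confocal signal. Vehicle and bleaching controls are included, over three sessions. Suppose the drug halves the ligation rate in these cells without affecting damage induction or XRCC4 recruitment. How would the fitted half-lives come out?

I'm picturing the track signal as XRCC4 occupying unfinished breaks. Individual molecules exchange over roughly seconds to a minute or so, while breaks disappear over minutes to an hour or more. The decay should therefore mostly follow the loss of binding sites as repair proceeds.

Could excess XRCC4 distort that? It might shift the baseline rate, although ligase IV probably limits how much extra active complex forms. But both arms share that expression, and the drug halves ligation in these very cells, so it affects extrapolation to wild type more than your ratio.

Could the pool run out? As rough estimates, I'd put a track at hundreds to thousands of breaks and the tagged protein at a hundred thousand molecules or more. Even with tens of molecules per break, there should usually be enough free protein for the signal to fall as breaks close.

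I also wonder about competing timescales. Recruitment takes roughly a minute, so it can overlap the earliest repair, while Hoechst-sensitised damage includes complex ends that need lengthy processing. Either could compress the drug effect on part of the curve, but would have to dominate the fitted interval to hide a halving of rejoining. I'd fit after the peak and allow for a slow component or plateau.

I expect similar recruitment followed by slower decay with the drug, with half-lives about twice those of vehicle, since half-life equals ln 2 divided by the rate constant. An illustrative 10 minutes would become about 20. If the decay is biphasic, compare the components separately, because a tail limited by end processing may lengthen less.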